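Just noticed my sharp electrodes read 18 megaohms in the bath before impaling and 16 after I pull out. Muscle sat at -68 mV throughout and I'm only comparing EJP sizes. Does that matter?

No, that doesn't matter, so keep the recordings. A drop from 18 to 16 megaohms is ordinary and usually means the tip opened very slightly going through the muscle. The amplifier draws almost no current when recording voltage, so that change won't affect EJP size, and a steady -68 mV indicates a healthy impalement.

You can keep using an electrode as long as it reads within a few millivolts of zero on withdrawal and still gives good resting potentials. Swap it if the resistance falls by around half or muscles start depolarizing after entry. If you later inject current to measure input resistance, rebalance the bridge for each cell.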